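A Western blot is meant to identify a protein among bands separated by size. Antibodies from several suppliers can pick the same wrong band, probably because they recognise overlapping regions and share a cross-reaction.

Likewise, thermal, diffraction and infrared tests can all approve a milled drug preparation that has lost much of its drug, probably to heat and shear. None measures intact content. Both sets of checks have a common weakness.

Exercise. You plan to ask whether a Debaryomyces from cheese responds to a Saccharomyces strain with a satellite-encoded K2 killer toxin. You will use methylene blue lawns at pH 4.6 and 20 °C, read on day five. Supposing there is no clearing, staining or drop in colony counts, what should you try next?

Solution. Another death stain would be like another overlapping antibody. Every score so far requires killing or inhibition, so a surviving responder would go unrecorded. As with the powder, measure what was left out.

Kodamaea ohmeri can escape all three scores while forming a late, raised white halo of elongated cells around a Klus killer strain. Debaryomyces may or may not behave similarly.

Repeat with the producer and its verified toxin-cured derivative side by side. Look for rings every two days for two weeks, a provisional schedule. Compare elongated-to-normal cell ratios beside each spot and in distant lawn. Starvation also causes elongation, so credit the toxin only if the change is absent beside the cured strain.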